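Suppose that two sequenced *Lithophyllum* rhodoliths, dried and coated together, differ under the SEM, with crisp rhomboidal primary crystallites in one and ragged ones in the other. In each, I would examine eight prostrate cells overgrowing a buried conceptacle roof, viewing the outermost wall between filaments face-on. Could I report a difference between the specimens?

A contrast between individuals can really be a contrast between the parts sampled. In *Lithophyllum*, a single plant may show regular plates in its hypothallus and ragged grains in its perithallus. Not every lab finds this, so check for it when comparing images from unlike layers.

That explanation requires different tissues, however, and yours would be the same. Prostrate cells covering an old conceptacle are secondary hypothallus, a preferred place to read crystallite shape.

So yes, you could report the difference, though two plants wouldn't establish its cause or a species distinction. Score them as you intend, and state that their primary crystallites differ in appearance within the secondary hypothallus.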